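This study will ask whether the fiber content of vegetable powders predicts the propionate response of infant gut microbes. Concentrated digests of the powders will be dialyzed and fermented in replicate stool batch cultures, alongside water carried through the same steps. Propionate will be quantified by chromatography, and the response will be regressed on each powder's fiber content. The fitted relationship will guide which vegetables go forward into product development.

The conventional response variable is final propionate minus that of the water control, but this includes any difference present before incubation. Cultures of powder digests often start with unequal organic acids, plausibly and most probably because dialysis leaves some behind. Starting differences that track fiber content would bias the slope, while unrelated ones would add scatter.

We will therefore sample all vessels, including controls, immediately upon inoculation and at the end. Our first-choice response will be

R = [C(end) − C(0)] for the vegetable − mean [C(end) − C(0)] for water.

Replicate values of R will be averaged for each powder and regressed on fiber content. R will be described as net propionate change relative to the control, since consumption is not measured separately. Starting concentrations will be reported with it and plotted against fiber content to show whether they could have distorted an endpoint analysis.

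Vessels lacking a baseline will be listed by final concentration and omitted from the model. Vegetables will be advanced using the regression on R.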